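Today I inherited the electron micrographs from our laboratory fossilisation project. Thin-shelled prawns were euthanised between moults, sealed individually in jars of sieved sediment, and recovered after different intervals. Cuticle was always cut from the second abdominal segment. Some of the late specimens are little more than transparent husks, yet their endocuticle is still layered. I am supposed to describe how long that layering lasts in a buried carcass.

Is there any reason to doubt the word "carcass" for those husks? There would be if I had found them on a slab and inferred death from their layering. A thin prawn's discarded shell can show the same fine laminae as a dead body, so fossils of unknown origin need independent evidence, chiefly muscle.

Here, though, each jar received one animal that was already dead. Every husk is a carcass, however empty it has become, and I can use the labels as they stand.

I will therefore do the ordinary scoring. I will hide the recovery dates, shuffle the images, and grade the lamination as intact, partly disrupted or lost. Fields where the endocuticle cannot be seen properly will be marked unreadable. Then I will combine the fields into one grade per animal, since the jar is the replicate, and plot the grades against burial time. If layering survives at the final recovery, I will report that it lasts at least that long under these conditions.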